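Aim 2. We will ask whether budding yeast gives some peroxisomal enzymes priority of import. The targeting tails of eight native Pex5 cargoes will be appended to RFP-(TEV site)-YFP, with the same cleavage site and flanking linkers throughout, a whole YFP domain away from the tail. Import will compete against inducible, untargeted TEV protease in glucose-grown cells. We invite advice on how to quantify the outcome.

Review. Panel members may wonder whether the tails alter the site's susceptibility, but its constant surroundings and distance from them make that unlikely. My concern is that the two competing processes aren't mutually exclusive. A carrier that tolerates folded, associated proteins can ferry a catalyst along with its target, so that one molecule undergoes both fates.

Your protease probably does cleave reporter inside peroxisomes after arriving on it. Any bulk measure of cleavage would then flatten the hierarchy you seek, and you might report equal priority for tails that differ by an order of magnitude in import before cleavage.

Please specify confocal measurement of the released RFP, which remains cytosolic when cutting comes first and peroxisomal when import does. Commit to constant reporter expression and a roughly hundredfold protease titration with a protease-free strain. State that YFP will mark the organelles, and that all eight tails will be compared at a single dose leaving both RFP pools quantifiable. Then order them by background-corrected peroxisomal RFP brightness relative to cytosolic, with the highest ratio indicating the fastest import.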